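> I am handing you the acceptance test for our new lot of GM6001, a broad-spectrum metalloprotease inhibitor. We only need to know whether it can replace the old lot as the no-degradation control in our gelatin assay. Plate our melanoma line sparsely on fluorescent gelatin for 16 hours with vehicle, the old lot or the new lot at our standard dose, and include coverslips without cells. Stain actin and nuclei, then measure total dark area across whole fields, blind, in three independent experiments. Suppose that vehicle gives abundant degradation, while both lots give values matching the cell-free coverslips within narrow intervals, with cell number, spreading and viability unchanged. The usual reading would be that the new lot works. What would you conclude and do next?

Accepting the lot rests on the idea that unbroken fluorescence means the cells were prevented from degrading the gelatin. For that to be false, the new lot would have to remove the dark patches some other way, or leave degradation that the measurement misses.

The most plausible route is a contaminant that harms the cells or stops them from attaching properly, since fewer or rounder cells would clear less gelatin. You have unchanged number, spreading and viability, so that explanation has little left to stand on. A subtler contaminant might stop invadopodia from forming without affecting any of those measures. That is possible in principle, but it would require a bottle that lacks the expected activity and also happens to contain something harmless that reproduces its effect completely. Working GM6001 is a far simpler explanation.

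Could degradation be hidden? Scoring only beneath cells could miss patches left behind as they migrate, but you measure whole fields. An insensitive batch of gelatin or an inactive culture could make any inhibitor look good, but vehicle gives abundant degradation. Coating defects are accounted for by the cell-free coverslips, and blind scoring with narrow intervals across three experiments makes it unlikely that appreciable residual activity is lost in bias or noise.

The remaining possibility is that the new lot is somewhat weaker, with your standard dose high enough for both lots to reach the floor. These data cannot exclude that, and it would matter if you wanted to quote a potency or work at a lower concentration. You need only suppress degradation at this dose, in this line, for 16 hours, which is exactly what was tested. A dilution series or purified enzyme assay would not change that decision.

I would conclude with high confidence that the new lot can replace the old one as your no-degradation control. Record it as accepted and start using it at the standard dose, with no further testing.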